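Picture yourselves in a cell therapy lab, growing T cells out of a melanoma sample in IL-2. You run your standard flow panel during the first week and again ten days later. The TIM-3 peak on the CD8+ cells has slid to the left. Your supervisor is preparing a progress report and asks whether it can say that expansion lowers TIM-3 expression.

Measure total TIM-3 alongside surface TIM-3 before you answer. Blood-derived effectors can hold so much inside as they age that surface staining falls while total protein rises. Whether tumor-derived cells do this is something you must check. At both ages, surface-stain two aliquots, fix and permeabilize both, and restain only one with the same antibody. Subtract matched backgrounds, calculate late over early for each, and confirm the total by immunoblot. If only the surface value drops, your report should say that the cells display less TIM-3 without containing less.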